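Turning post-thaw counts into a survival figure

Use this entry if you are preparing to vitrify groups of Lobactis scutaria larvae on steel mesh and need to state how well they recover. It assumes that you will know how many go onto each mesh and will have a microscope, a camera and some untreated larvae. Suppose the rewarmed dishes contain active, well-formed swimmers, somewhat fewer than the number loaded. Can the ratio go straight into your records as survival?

What goes wrong: Swimmers recovered from mesh are much smaller than untreated larvae, even though their shape and movement are normal. For five-day-old larvae in propanediol, dimethyl sulfoxide and trehalose, expect roughly a third to a half of the control volume. This is easy to overlook, as a body reduced to a third keeps about 70% of its length.

Likely cause: Larvae probably crack into pieces that continue to swim, letting one individual enter the count more than once. They may instead shrink or shed damaged tissue, leaving one swimmer apiece. A count below the number loaded fits both, because dead larvae can mask the gain from splitting.

What to do:

1. Reserve untreated larvae from the same batch, to be measured at the same age as the thawed ones.

2. Score dishes 24 hours after warming. Count normally shaped, directional swimmers only, and omit stationary, spinning or irregular material. Continue to the next step even if every swimmer looks perfect, since undersized ones satisfy both criteria.

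3. Take photographs of swimmers and controls with a stage micrometer, in a shallow well filled to a flat meniscus.

4. Fit an ellipse to each outline and estimate the volume of an oblate spheroid, V = (4/3)πb²c. Here b is half the major axis and c is half the minor axis.

5. Compare the volume histograms and express the swimmers' median as a fraction of the control median. Never use this fraction to adjust the count. Half the volume does not mean twice too many swimmers.

6. If you must know whether larvae are counted twice, vitrify some individually and give each its own recovery well. Any well with multiple swimmers at 24 hours demonstrates splitting.

What to record: Ordinary survival counting is reasonable when swimmers match controls in volume. In other cases, enter the result as swimmers recovered per larva loaded and attach the relative volume.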